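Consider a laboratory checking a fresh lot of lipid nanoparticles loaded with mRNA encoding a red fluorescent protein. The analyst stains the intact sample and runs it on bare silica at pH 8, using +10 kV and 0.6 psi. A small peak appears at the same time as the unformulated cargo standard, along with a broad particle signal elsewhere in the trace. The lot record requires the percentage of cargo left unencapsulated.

These conditions mislead when the cargo is plasmid DNA, whose free form co-migrates with stained particles and calls for a neutral coating and reversed polarity. This lot contains mRNA, which resolves from the particles at normal polarity, so the existing run is appropriate.

Integrate the small peak and convert its area to concentration with matrix-matched mRNA standards. Measure total mRNA in a disrupted aliquot against its own standards, and correct both values for dilution. Enter 100 × free concentration / total concentration in the record.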